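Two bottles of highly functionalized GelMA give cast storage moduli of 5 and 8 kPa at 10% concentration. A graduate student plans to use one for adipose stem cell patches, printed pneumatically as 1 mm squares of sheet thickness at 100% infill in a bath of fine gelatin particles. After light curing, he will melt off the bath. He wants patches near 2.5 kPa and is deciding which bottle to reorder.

**Question 1. Which bottle is likely to meet his target?**

Probably neither will. For this fabrication route, he should estimate printed G′ as cast G′ divided by 15–20. That gives about 0.3 and 0.5 kPa, both order-of-magnitude figures that could still be too high.

Picturing each patch as a slightly watery, slightly porous casting would suggest a threefold reduction and wrongly endorse the second bottle. The infill setting controls the nozzle's route without ensuring solid gel. Bath particles are thought to enter the ink and leave pores on melting, and the resulting loss can dwarf the difference between bottles.

**Question 2. How should he establish the real stiffness before ordering?**

He should make about three separate print batches per ink, recording extrusion pressure and casting some of the same ink alongside. Separate batches matter because prints are less reproducible, possibly owing to unsteady flow. After removing the bath, he should load 8 mm punches between parallel plates faced with sandpaper and test everything at 37 °C, 1% strain and 0.1 rad/s.

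As a cross-check, he should incubate other samples in his culture medium for a day at 37 °C and divide their wet mass by their freeze-dried mass. Phosphate-buffered saline may overstate water uptake, particularly in prints. Roughly doubled swelling supports a large stiffness loss but cannot quantify it, since scaling modulus with concentration squared would predict just fourfold softening.

**Question 3. How far can he trust the answer?**

Evidence for the initial divisor is limited to one formulation and setup, and the pores are inferred, so dilution and incomplete curing may also matter. He should substitute his own cast-to-print ratio and determine it afresh after changing supplier, lot or bath. He should also test patches during culture, because thriving cells can soften them markedly within a week despite having little initial effect. All these readings describe the whole patch and may differ from what an individual cell senses.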